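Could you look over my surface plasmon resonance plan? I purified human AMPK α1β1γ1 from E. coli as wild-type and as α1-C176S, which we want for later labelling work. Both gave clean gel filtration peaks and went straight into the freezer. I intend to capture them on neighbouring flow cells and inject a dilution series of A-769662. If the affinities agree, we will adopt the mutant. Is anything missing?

A-769662 binding data reflect β1-Ser108 phosphorylation, which stabilises the drug pocket. Wild-type autophosphorylates roughly half of this site in E. coli, whereas C176S emerges without detectable phosphate there yet remains activatable. Weaker binding could therefore make you reject a sound mutant.

Before capture, treat both proteins with CaMKK2 and MgATP until pThr172 and pSer108 plateau, confirm matching occupancy, ideally by mass spectrometry, and then run your series. Evidence for this mutant's behaviour is limited, so also blot untreated aliquots for pSer108 and total β1, expecting the phosphate only in wild-type.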